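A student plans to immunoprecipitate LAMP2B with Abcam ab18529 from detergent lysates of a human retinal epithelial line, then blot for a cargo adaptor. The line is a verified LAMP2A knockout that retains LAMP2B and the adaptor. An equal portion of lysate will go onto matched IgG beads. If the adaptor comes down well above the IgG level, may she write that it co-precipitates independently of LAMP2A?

An eluate can contain only what was present in the lysate. Starting there, divide the adaptor signal into three possible contributions:

Signal = background + recovery that requires LAMP2A + recovery that does not.

Matched IgG estimates the first term, so subtracting it leaves the other two summed. In ordinary human cells, the second cannot be assumed to vanish, since ab18529 precipitates substantial LAMP2A despite being sold for LAMP2B. The faint CD63 and Alix in such pulldowns probably arrive with that LAMP2A. One would therefore blot the eluate specifically for LAMP2A beside IgG and, on finding an excess, withhold assignment of shared partners and try cells lacking that isoform alone.

This student is starting with those very cells. Her lysate holds no LAMP2A, which makes the second term zero, and the expression reduces to:

Signal − background = recovery that does not require LAMP2A.

Searching her eluate for co-captured LAMP2A would add nothing. She should run the input, IgG and antibody lanes as planned and, if the adaptor clearly exceeds background, write that it co-precipitates independently of LAMP2A.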